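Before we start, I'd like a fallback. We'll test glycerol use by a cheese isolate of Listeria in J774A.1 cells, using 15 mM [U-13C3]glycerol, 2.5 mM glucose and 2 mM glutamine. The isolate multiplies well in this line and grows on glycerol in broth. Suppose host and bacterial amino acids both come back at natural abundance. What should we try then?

A defective glycerol pathway is the obvious suspect, but growth on glycerol in broth argues against it.

Unlike broth, an infection puts a living barrier between tracer and consumer, and yours has another food available. That can keep a label from getting in at all. With the macrophages unlabelled too, you would have no evidence that glycerol ever reached your isolate, and calling it a non-user would risk a false negative.

Take out the glucose. Small as it seems, 2.5 mM can abolish labelling of both fractions in healthy J774A.1 cultures, probably by curbing glycerol uptake. Keep normal medium until infection, then wash and replace it with glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine. Allow only about six hours, to spare the macrophages, and include a reference wild type. Consider a strain difference only if that control and the host become labelled while your isolate doesn't.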